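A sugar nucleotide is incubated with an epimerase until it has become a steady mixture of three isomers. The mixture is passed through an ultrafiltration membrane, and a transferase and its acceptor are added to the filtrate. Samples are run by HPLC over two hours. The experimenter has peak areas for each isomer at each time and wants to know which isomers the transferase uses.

Assign substrates from the products formed, in reactions shown to lack epimerase activity. The reason follows from what makes a peak shrink.

Suppose the transferase accepts only isomer A, but epimerase reaches the filtrate at concentration E. Below saturation, another isomer B that exchanges with A obeys

d[B]/dt = kA × E × [A] − kB × E × [B],

where kA and kB are the epimerase's kcat/Km values in the two directions. At equilibrium the terms cancel for any E, so incubating the filtrate alone reveals nothing. As the transferase removes A, the first term fades, and B decays with a half-life as short as 0.69/(kB × E). For illustration, 1% carryover of 1 µM epimerase with kB = 100,000 M⁻¹ s⁻¹ gives about 12 minutes. The third isomer can drain likewise, so one substrate looks like three.

The procedure follows from this.

1. Disturb the equilibrium to expose E. Add fresh starting isomer to the filtrate, without transferase, and watch for epimerisation over the full two hours, whatever the membrane's cutoff.
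2. If activity remains, remove it another way, retest and confirm that the sugars survive. Add epimerase back to a spare reaction, since peaks that then fall faster are probably drained indirectly.
3. Identify the products, including those in early samples. One product from several falling peaks suggests interconversion, unless products comigrate or the reaction erases the distinguishing stereocentre.
4. Offer starting isomer that has never met epimerase. Test the others purified or, if they are unstable, as a subset made by a more selective epimerase.
5. Match substrate loss to product and nucleotide release against a control without transferase, because degradation also shrinks peaks.

If the filtrate is inactive and nothing else interconverts the isomers, depletion with matching products establishes acceptance. While interconversion remains possible, report only that at least one component is accepted, and fit no relative specificity constants.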